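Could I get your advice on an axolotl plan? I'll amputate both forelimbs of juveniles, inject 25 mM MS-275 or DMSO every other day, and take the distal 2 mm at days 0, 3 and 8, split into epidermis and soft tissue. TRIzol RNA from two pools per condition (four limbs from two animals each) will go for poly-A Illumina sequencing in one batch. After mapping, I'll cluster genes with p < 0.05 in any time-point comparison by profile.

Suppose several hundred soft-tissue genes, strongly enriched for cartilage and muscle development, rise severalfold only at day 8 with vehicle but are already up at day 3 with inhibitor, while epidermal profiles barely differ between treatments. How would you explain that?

I start with the drug: MS-275 inhibits class I histone deacetylases, so it could release genes that are normally held quiet during wound healing. If that reading proved wrong despite clean vehicle controls and sequencing, I would look back to the dissection. A fixed 2 mm slice contains more mature cartilage and muscle when outgrowth is blocked, which could mimic induction.

How much could that contribute here? It could matter at day 8, but at day 3 neither group should have much blastema, so both slices are mostly stump. Also, provided day 0 is stump from the same level, merely retaining mature tissue would hold these transcripts near baseline. A severalfold rise would need a large enrichment of tissues that already fill much of the slice, which seems unlikely.

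I also wonder whether two pools and a permissive p-value could manufacture a timing shift. They will put some genes in the wrong cluster, but noise is unlikely to advance hundreds of functionally related genes severalfold, especially the same genes that rise later in separate vehicle animals. One odd pool would be apparent from its partner, and the single batch and similar epidermal profiles argue against a general technical distortion.

I would therefore explain the result as premature activation of a developmental programme in the soft tissue. HDAC activity normally helps delay these genes until after early wound healing, and MS-275 lifts that restraint, with little transcriptional effect on the epidermis. This needn't mean faster regeneration, since mistimed differentiation could impair blastema formation, and it doesn't identify which genes are direct HDAC targets.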